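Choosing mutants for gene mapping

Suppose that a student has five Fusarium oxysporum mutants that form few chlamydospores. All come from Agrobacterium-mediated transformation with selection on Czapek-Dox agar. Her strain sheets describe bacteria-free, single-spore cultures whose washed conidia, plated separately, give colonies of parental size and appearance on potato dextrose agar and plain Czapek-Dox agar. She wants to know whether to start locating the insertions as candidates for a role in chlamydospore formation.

A hasty gene list can pass off nutritional defects as developmental ones when its only evidence of normal nutrition is survival on the selection plate. Some F. oxysporum transformants recovered on minimal agar cannot grow on it by themselves. Here, however, the strain sheets already show purified, washed spores growing like the parent without supplements. That is the evidence needed to set auxotrophy aside, and no further growth test is called for. The student should map all five insertions and confirm the genes as usual, by complementation or independent deletion.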